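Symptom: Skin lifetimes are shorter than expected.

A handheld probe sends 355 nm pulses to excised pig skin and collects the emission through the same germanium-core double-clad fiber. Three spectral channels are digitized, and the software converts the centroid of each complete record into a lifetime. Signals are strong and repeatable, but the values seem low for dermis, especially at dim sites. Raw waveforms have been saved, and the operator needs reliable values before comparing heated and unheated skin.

Restrict the calculation to the tissue pulse, gating out the burst that precedes it. That burst is the fiber's fluorescence, which filters cannot remove because it shares the skin's emission bands. With a cladding launch, it arises mainly at the input end, probably because light entering the core is quickly absorbed. Skin emission arrives later by Δt = 2nL/c, where n is the group index, L is the fiber length and c is the speed of light. A burst supplying a fraction f of the signal pulls the centroid earlier by roughly fΔt, so dim sites suffer most.

1. Align the beam into the inner cladding, putting as little as possible into the core.
2. Allow enough fiber for the burst to fade. About 1.6 m gives 16 ns, which can suffice with 1.6 ns pulses and a 150 MHz amplifier.
3. Record saline, then skin. The delayed pulse present only with skin is your signal.
4. Start the gate in the preceding valley, preserving the entire rising edge and five to seven lifetimes of decay. Subtract the constant baseline.
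5. Compute τ = ΣtI(t)/ΣI(t) − t₀ inside the gate, where I(t) is the signal at time t. This is an intensity-weighted mean lifetime. Obtain t₀ for each channel by subtracting a reference dye's known lifetime from its gated centroid.
6. Verify that saline is flat inside the gate, that the burst does not saturate the detector, and that changing the probe distance leaves τ unchanged. Then measure an independent standard.

If the saline trace still decays within the gate, lengthen the fiber or subtract that trace. Short fibers and slow detectors can merge the pulses. Fluorescent glue or sheathing at the tip emits together with the skin and cannot be gated out. This approach rests on a single 355 nm system, so confirm the separation on yours before reprocessing saved records.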